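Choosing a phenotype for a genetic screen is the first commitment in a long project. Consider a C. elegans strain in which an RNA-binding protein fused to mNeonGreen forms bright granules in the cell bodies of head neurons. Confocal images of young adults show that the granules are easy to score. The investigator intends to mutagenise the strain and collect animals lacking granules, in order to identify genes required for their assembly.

Before mutagenising, rebuild the reporter with mEYFP (A206K) at comparable, near-native expression, and image mNeonGreen alone with matched promoter, level, neurons and age. Though monomeric in vitro, mNeonGreen can gather into largely immobile foci in neuronal somata, whereas mEYFP remains dispersed. The screen could otherwise recover genes affecting tag aggregation. Moving the tag or reducing dosage is insufficient, because single-copy expression only weakens the foci. Screen once granules persist with mEYFP, are absent with the tag alone and agree with antibody staining. Evidence is narrow, so test each reporter individually.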